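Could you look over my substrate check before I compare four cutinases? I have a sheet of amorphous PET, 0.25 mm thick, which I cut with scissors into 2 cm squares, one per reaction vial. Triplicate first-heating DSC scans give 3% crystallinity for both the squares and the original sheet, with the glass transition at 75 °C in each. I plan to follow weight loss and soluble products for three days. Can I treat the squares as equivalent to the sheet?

Yes, treat the squares as equivalent and start your enzyme comparison.

Matching crystallinity can mislead when amorphous PET has been milled or homogenized. Grinding can turn the mobile amorphous material that enzymes readily attack into a more resistant rigid amorphous form, probably through frictional heat, while crystallinity barely moves. For a powder, you would therefore also compare the height of the heat-capacity step at the glass transition with that of the starting material.

Your squares were cut with scissors. They experienced no sustained friction or repeated impact, and their faces, which supply nearly all the area available to the enzymes, are still the original sheet surface. Further calorimetric analysis is unnecessary for this preparation.

Assign the squares randomly to the four cutinases, with at least three vials per enzyme and three enzyme-free blanks. Wash them all alike, dry them at room temperature, and record their starting weights. Keep enzyme loading, buffer volume, temperature and shaking consistent, then compare blank-corrected product release and weight loss as you planned.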